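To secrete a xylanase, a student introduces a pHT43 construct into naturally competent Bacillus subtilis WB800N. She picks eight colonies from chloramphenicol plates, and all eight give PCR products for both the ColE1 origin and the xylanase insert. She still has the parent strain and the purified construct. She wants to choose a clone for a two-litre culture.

**Question 1. What do her results establish?**

They show that the xylanase gene is present, but leave its location open. WB800 and WB800N contain a pBR322-derived plasmid at ispA that their usual genotypes omit. It includes bla, the ColE1 origin, much of tetA and cat. In WB800N, neo splits cat but leaves the sequence on either side. The parent should thus give the origin band unaided.

Competent cells take up linear single strands and generally need rare multimers to rebuild a plasmid. Recombination with the shared sequences offers another way to become resistant, and an integrated cassette still passes insert PCR while potentially expressing less.

**Question 2. How should she choose a clone?**

She should restreak several candidates and test the parent alongside them throughout. PCR across a vector-insert junction identifies those with the cassette. Neomycin plates then provide a warning: sensitivity suggests that vector cat replaced the interrupted copy, although resistance cannot rule out integration.

The deciding test is a miniprep, preceded by 30 minutes in 1 mg/mL lysozyme at 37 °C. She runs each preparation uncut and digested next to her purified construct. A clone qualifies if it shows free plasmid and all predicted fragments, with neither appearing in the parent.

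If there is too little DNA to see, she can transform E. coli with it and digest several recovered plasmids. This is less convincing, since rare circles excised from the chromosome also transform. She freezes only qualifying clones and rechecks after expression or any fall in yield.

**Question 3. What remains uncertain, and what would be simpler?**

A qualifying clone could also hold an integrated copy. Chromosome-vector junction PCR or de novo genome assembly can reveal one. The frequency of integration is unknown, and low xylanase output alone does not demonstrate it. The preferable route is KO7, which lacks the vector remnants, with wprA also deleted if she needs all eight protease deletions.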